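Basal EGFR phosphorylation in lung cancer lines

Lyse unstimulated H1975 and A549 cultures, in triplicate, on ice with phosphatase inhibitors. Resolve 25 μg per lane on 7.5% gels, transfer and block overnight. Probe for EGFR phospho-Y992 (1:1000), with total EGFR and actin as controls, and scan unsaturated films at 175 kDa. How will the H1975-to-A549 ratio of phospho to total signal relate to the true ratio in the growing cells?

Let's follow the phosphate on Y992 from the dish to the film. In growing cells it turns over quickly, with the activating EGFR mutation in H1975 expected to hold it higher than the wild-type receptor in A549. At lysis, it could be removed by phosphatases or added by a kinase that is still working. To distort our ratio, either change would have to be substantial and unequal between lines. Cold and inhibitors, including vanadate, suppress removal, while dilution of ATP and the usual EDTA suppress addition, so prompt lysis should preserve it.

Next, could we leave some receptor behind? Mutant EGFR may sit more in endosomes, but normal detergent lysis extracts those as well as the surface membrane. We would need a large, preferentially phosphorylated pool in one line's pellet, which is unlikely here. On the gel, phosphorylated and unphosphorylated receptor run together near 175 kDa, with only a small ubiquitinated fraction expected above the band. Transfer may be incomplete, but it loses both forms alike. Blocking and antibody affinity also affect both lines alike, and the two H1975 kinase-domain substitutions lie well away from Y992. These shared factors cancel when we divide one phospho-to-total ratio by the other.

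Finally, we turn light into film density. Avoiding saturation protects the strong bands, but film also under-reports very faint ones. If the A549 phospho band is barely above background, we could exaggerate the fold difference. We would see that on the film, and a short dilution series of H1975 lysate would show whether both bands are in the usable range.

So, with measurable bands compared on the same blot, our ratio should approximate the true ratio in the growing cells, within the modest precision of film densitometry, and will most likely be well above one. If A549 gives no measurable band, we should report only a lower bound based on the detection limit.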